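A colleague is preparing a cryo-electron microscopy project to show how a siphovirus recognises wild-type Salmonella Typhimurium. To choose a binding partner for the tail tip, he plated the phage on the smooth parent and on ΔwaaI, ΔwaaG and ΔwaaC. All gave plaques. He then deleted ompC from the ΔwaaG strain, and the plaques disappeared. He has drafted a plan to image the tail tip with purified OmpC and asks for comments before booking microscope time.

The ompC deletion was made in ΔwaaG, a strain with no O-antigen. It shows that OmpC matters on those cells, but the project concerns smooth ones. All three truncations remove O-antigen and can expose a porin that is normally out of reach. The whole panel could therefore plaque even if wild-type infection strictly required a core sugar, and he might image the wrong interaction. Evidence for such switching is narrow, so he should test it directly before booking.

1. Most importantly, delete waaB from the smooth parent, removing the branch galactose while retaining O-antigen. Complement the deletion as well.
2. Compare its LPS with wild type on a silver-stained gel. A thin ladder could leave OmpC accessible and spoil the test.
3. Make ΔwaaL as a rough strain with a complete core, and keep ΔwaaG. Delete ompC from both wild type and ΔwaaL.
4. Titre the phage on every strain. Divide smooth mutants' titres by the wild-type titre, and truncation titres by the ΔwaaL titre.
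5. Measure adsorption even on strains that plaque well. Begin with 0.01 phage per cell for 20 minutes, adjusting from a wild-type time course. Pellet the cells and calculate 1 − (supernatant titre / cell-free control titre). Poor adsorption to ΔwaaG despite normal plating would suggest that the core assists attachment to rough cells.
6. Preincubate phage with purified LPS. If it binds the branch galactose, wild-type and complemented preparations should block adsorption, while ΔwaaB material should not.

If ΔwaaB resists infection, complementation restores it, and smooth ΔompC behaves normally, wild-type infection needs the galactose. LPS then becomes the partner to pursue, and an OmpC structure would describe entry into rough cells. If smooth ΔompC resists infection, his choice gains real support. A sensitive ΔwaaB alone would exclude just one sugar and leave the main chain unresolved.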